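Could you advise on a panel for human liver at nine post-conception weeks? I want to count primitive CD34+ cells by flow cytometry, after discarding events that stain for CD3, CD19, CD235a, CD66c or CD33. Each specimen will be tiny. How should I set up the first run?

A lineage-negative count includes only cells that escape every exclusion antibody, whatever the rejected cells could become. At 16–22 weeks, CD66c and CD33 label much of the liver CD34+ population, possibly including stem cells. Your tissue is younger, so treat that as grounds to check.

Read the two separately against fluorescence-minus-one controls, and count how many live CD34+CD38−CD45RA−CD90+CD49f+ singlets they would reject, singly and jointly. Exclusion requires negligible loss in two donors and good recovery from a small trial depletion. For this first run, keep both out of the dump.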